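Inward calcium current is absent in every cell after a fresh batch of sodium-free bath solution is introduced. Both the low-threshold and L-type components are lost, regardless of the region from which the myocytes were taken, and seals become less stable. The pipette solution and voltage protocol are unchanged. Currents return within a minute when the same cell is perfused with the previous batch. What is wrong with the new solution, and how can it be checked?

The new batch almost certainly has too little free calcium, most likely because the calcium chloride was omitted or the wrong stock or dilution was used. Calcium both carries these currents and stabilizes seals, so one mistake explains both symptoms. Rapid recovery in the old bath rules out rundown.

The quickest check is to measure the pH and, if it is near 7.4, add 2 mM calcium to an aliquot (100 µL of a trusted 1 M stock per 50 mL). Perfuse one cell with old, new and supplemented new solution, stepping from −90 to −40 and 0 mV. Recovery of both components confirms the shortage. Without a cell, compare the batches using a calcium electrode or blood gas analyzer.

If that fails, the next suspect is something binding the calcium. Look through the preparation record for EGTA, EDTA or citrate, particularly if pipette solution was made alongside it. Normal total calcium with low ionized calcium indicates chelation. Cloudiness or sediment suggests precipitation with phosphate or carbonate, which is favored if calcium goes in while the solution is still alkaline, and filtering can hide the evidence.

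If free calcium is normal, consider a titration or weighing error. NMDG, if that is your substitute, needs nearly equimolar HCl, and overshooting into acid suppresses calcium currents. Osmolality should be within about 10 mOsm/kg of the old batch. Contamination with a blocker such as cadmium is less likely because it would not explain the seals. A 50:50 mixture of the batches helps here: simple omission should leave roughly half the current or more, whereas excess chelator or blocker should leave very little.

Whatever you find, remake the batch with fresh stocks, adjusting to pH 7.4 before adding calcium and magnesium, and exclude the affected recordings. Save the remaining old solution as a reference, and test each future batch against its predecessor on one cell before switching.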